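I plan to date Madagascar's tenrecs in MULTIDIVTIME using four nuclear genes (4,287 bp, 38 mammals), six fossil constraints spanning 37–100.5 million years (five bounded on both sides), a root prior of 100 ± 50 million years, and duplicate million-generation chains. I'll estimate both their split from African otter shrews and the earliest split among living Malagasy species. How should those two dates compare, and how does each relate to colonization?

If your chains agreed and the colonization date still proved wrong, I would look first at the step from nodes to geography, which convergence cannot test. The two dates bracket arrival only if Malagasy tenrecs descend from one colonist and their living lineages began splitting on the island. Several lineages could instead have split in Africa, crossed separately and then died out on the mainland. That requires extra ocean crossings plus the loss of every mainland relative, so a single arrival is much the likelier history if the Malagasy species form a clade.

Next I would check sampling. Omitting the earliest-branching living lineage would give you a crown date that is too young, with perfectly healthy diagnostics. Including all the main lineages, especially Geogale, removes most of that risk, and missing a few closely related Microgale species would hardly matter.

Finally, both chains share the same calibrations and rate model, so they could share a bias. With six constraints, five bounded on both sides, your broad root prior is unlikely to dominate. Residual error might shift the ages by roughly 10–20%, but it would tend to move them together and cannot reverse the order of nested nodes.

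You should therefore find that the split from otter shrews, the stem age, is older than the earliest split among living Malagasy species, the crown age. As rough expectations, these might be 40–55 and 25–30 million years respectively. The stem age is the maximum age for colonization, since the lineage may have remained in Africa long after that split. The crown age is the minimum, since tenrecs may have lived on Madagascar long before their surviving lineages diverged. Report arrival as falling between them, conservatively from the older credibility limit of the stem to the younger limit of the crown. These data cannot locate the crossing within that window.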